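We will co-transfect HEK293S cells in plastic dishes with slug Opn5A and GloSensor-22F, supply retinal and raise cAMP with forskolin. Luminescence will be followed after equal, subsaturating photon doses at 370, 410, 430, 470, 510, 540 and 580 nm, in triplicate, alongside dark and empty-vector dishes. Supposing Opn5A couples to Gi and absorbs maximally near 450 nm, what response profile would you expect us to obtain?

Gi inhibits adenylyl cyclase, so light should lower the forskolin-raised luminescence, with the size of the drop following the opsin's absorption spectrum.

The 370 nm exposure could conceivably disturb the cells or make the plastic glow. However, afterglow would briefly add signal, opposing the expected drop, and either effect would also appear in illuminated empty-vector dishes. Neither would create an opsin-dependent peak in the blue.

The expected profile therefore holds. Drops should be largest and similar at 430 and 470 nm, somewhat smaller at 410 nm, modest at 370 and 510 nm, slight at 540 nm and essentially absent at 580 nm. Dark and empty-vector dishes should show no comparable fall.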